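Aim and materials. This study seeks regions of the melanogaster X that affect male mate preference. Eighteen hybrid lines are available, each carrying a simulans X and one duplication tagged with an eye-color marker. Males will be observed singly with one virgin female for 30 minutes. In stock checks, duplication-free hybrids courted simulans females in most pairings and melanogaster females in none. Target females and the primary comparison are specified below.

Complete rejection of melanogaster females means that a segment could shift preference and still produce no courtship of them. Each line will therefore be divided equally between simulans females and less strongly rejected F1 hybrid females, once a pilot confirms occasional courtship of the latter.

The primary outcome is the within-line fraction courting F1 females minus that courting simulans females. Positive differences passing Holm-corrected Fisher's exact tests identify candidates. Other duplication lines will provide the reference, because carriers generally court much less than duplication-free males, which could mimic altered preference.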